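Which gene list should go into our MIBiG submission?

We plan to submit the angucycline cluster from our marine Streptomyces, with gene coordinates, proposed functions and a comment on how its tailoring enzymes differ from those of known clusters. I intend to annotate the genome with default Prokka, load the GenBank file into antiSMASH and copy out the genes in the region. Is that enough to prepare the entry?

Take the list from a run on the unannotated assembly:

`antismash --taxon bacteria --genefinding-tool prodigal --output-dir mibig_raw marine.fasta`

With its defaults, Prokka deletes a coding sequence that overlaps a predicted RNA, whichever strand the RNA is on, and antiSMASH carries that omission forward. Some angucycline clusters lose the oxygenase-reductase gene gcnM from their annotations this way. Yours may be unaffected, but an error in a reference entry would pass into other people's comparisons.

Process the known clusters from plain DNA too, then line up the genes by protein similarity and order. Before commenting that any tailoring gene is missing, look for it with tblastn. Compare coordinates with the Prokka-based run, particularly near tRNAs, and transfer locus tags where position and strand agree.

If a gene with close homologues shows up only in the FASTA results, give its function as inferred from homology, since a reading frame does not demonstrate activity. Mention the annotation conflict and submit the cluster with that gene included.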